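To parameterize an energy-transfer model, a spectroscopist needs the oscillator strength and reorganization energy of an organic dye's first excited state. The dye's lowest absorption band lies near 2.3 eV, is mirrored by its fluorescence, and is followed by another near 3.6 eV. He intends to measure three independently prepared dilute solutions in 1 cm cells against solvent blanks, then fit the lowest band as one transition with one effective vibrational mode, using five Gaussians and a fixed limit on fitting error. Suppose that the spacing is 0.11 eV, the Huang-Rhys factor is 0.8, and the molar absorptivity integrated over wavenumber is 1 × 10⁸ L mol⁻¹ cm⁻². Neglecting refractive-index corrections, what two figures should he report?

We get the oscillator strength from the band's area and the reorganization energy from its vibrational progression, so we first need to know that the fitted band belongs to one state. Could the 3.6 eV absorption leak into it and inflate both figures? If we put the origin near 2.3 eV, our five Gaussians sit at about 2.30, 2.41, 2.52, 2.63 and 2.74 eV. The last is still almost 0.9 eV below the next band, and about 95% of the intensity lies in the first three. The upper band would have to be exceptionally broad or strong to contribute much there. The mirror-image fluorescence also argues against this, or against a substantial hidden transition, because either would add absorption with no counterpart in emission.

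Next, do five Gaussians capture the whole progression? With a Huang-Rhys factor of 0.8, the Poisson weights are about 0.449, 0.359, 0.144, 0.038 and 0.008. We lose only about 0.14% of the intensity, which is negligible.

So we can use the standard relations. The oscillator strength is 4.32 × 10⁻⁹ times the integrated molar absorptivity in the stated units, giving 4.32 × 10⁻⁹ × 10⁸ = 0.432. The reorganization energy is the Huang-Rhys factor times the vibrational quantum, giving 0.8 × 0.11 eV = 0.088 eV.

He should report an oscillator strength of about 0.43 and a reorganization energy of about 0.088 eV (88 meV, or about 710 cm⁻¹), identifying the latter as the excited state's vibrational reorganization energy for the fitted effective mode.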